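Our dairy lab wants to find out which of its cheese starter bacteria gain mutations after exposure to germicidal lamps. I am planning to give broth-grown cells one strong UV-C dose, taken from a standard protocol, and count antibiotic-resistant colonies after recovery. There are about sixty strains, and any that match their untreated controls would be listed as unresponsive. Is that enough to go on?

Try a gentler dose first. Some pseudomonads look unresponsive at 100 J/m² yet mutate clearly at 5 J/m², and your starters could share that behavior. For a few strains, split three cultures each among no UV, 5 J/m² and your planned dose, then compare mutants per viable cell after recovery.

If the low dose exposes a missed response, include it for all sixty. If neither dose works on a strain while a known responder does, broaden the range. If the strong dose detects everything the gentle one does, proceed with it and report negatives as specific to that dose.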